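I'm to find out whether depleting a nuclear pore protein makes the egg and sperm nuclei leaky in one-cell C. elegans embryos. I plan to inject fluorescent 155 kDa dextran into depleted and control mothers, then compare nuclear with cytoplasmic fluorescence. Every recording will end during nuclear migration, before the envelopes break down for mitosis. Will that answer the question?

The usual approach reads dextran as a passive tracer, and its flaw appears after envelope breakdown: in early C. elegans embryos it piles up in the spindle region, making proteins divided by it look less enriched. My recordings stop before that can happen. I'm only asking whether the envelope keeps a large molecule out, and large dextran tests that well. I'll subtract background, calculate nuclear over cytoplasmic intensity, and read a rise above the controls as leakage. I'm going ahead with the assay unchanged.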